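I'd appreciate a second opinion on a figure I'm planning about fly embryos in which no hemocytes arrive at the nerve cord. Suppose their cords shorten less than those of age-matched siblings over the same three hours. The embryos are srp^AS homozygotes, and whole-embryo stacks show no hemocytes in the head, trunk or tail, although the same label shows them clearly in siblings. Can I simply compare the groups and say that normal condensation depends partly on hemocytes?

Data like these arise because hemocytes normally spread out from the head and supply collagen IV while the cord condenses. Without them, the cord still shortens, but less than normal.

A cord without hemocytes can mislead when the cells have been held elsewhere. Hemocytes trapped in the head by dominant-negative Rac can continue to secrete and signal, and can do more damage than their absence would. Your stacks, however, would show an empty head as well as an empty cord, with the siblings confirming that the label works. There is no stranded population to add that damage, so your comparison suits the question.

Trace each cord between the same landmarks at the start and end of the three hours. Divide the length lost by the starting length, plot one value per embryo, and give the difference between genotypes with a confidence interval. That difference covers all hemocyte functions together, so avoid presenting it as collagen's share or as an exact, unbiased fraction.

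Go ahead with the two groups, and conclude that full condensation requires hemocytes.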